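A button press about 300 milliseconds after a cue leaves little room for variation. That, I read today, is why partners who merely race can win a game that rewards pressing simultaneously. Their wins get credited to coordination, although neither need attend to the other. What I take from it is that a group can top a scale through a trait the scale was never meant to register.

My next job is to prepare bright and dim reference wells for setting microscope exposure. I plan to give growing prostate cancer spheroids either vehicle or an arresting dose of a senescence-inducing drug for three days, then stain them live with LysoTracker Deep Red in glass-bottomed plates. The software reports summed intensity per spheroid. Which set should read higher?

A sum registers bulk as surely as that game registers haste. My vehicle spheroids are the racers: they can score well without any senescence, just by growing. If I labelled the treated wells "bright", I'd find my references reversed and might blame the dye or the microscope.

The analogy can't tell me whether bulk wins, but in this system it does. Deep Red collects in the living outer layers, and its total is a viability measure that drops with dose much as ATP does. Arrest adds only a little mean intensity.

I'll make vehicle my high reference for the total, and add a killing dose for the low one. I'll stain at 20 nM for about eight hours, choose an exposure that saturates no well, and confirm the order with ATP afterwards.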